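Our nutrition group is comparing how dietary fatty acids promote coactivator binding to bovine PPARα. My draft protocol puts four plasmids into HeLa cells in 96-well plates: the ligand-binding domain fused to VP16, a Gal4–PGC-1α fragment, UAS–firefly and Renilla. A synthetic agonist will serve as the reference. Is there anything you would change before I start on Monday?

Recruitment signals can depend on a receptor's dimer partner even when Gal4 provides the DNA binding. For FXR in HeLa cells, leaving out RXR can conceal PGC-1α recruitment by even a powerful agonist. PPARα also pairs with RXR, so check for the same dependence, which is not established for your construct. Pilot zero and several doses near 5 ng per well of RXRα lacking Gal4 and VP16, keeping DNA equal. Test vehicle, your reference and a known weak agonist, normalizing within each mix. Then use the lowest dose giving clear, reproducible induction throughout.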